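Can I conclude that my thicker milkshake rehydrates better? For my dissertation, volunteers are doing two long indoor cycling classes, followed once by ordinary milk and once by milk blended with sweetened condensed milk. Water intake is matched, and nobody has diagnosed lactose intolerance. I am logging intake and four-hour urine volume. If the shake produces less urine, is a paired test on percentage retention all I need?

Condensed milk adds a heavy load of lactose and sucrose, which your volunteers may not fully absorb after exercise, whatever their medical history. The resulting stool water can outweigh a drop in urine, and pairing will not remove a loss that depends on the drink.

Weigh stools after both drinks. From water consumed, subtract urine, sweat, breathing losses and stool mass multiplied by 0.75, then repeat with 0.90. Claim an advantage only if both versions support it. For sessions already finished, ask about bowel movements, label retention an upper bound, and state how much extra loss would erase the difference.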